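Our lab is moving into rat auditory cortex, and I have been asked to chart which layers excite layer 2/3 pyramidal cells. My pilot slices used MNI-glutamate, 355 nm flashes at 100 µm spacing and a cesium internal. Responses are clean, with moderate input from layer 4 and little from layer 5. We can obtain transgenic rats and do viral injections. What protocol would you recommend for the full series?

Get PV-Cre rats, because you need to switch off parvalbumin interneurons during each flash. Uncaged glutamate drives them to spike early, and their inhibition seems to stop nearby excitatory neurons from firing. A layer can therefore look poorly connected partly because it is well inhibited. Blocking GABA-A receptors makes slices epileptiform, while GABA-B blockers miss this fast inhibition.

1. Express Cre-dependent halorhodopsin (eNpHR3.0) for 2–4 weeks. It spreads only 0.5–1 mm, so verify coverage of all mapped layers.
2. Find a 593 nm intensity that eliminates flash-evoked spiking in labeled cells recorded cell-attached.
3. Illuminate the whole field, starting 7 ms ahead of the UV pulse and ending 60 ms after it. Collect a control map from the same neuron.
4. At chloride reversal, total the EPSCs starting 3–25 ms after the pulse, minus the spontaneous contribution expected in 22 ms.
5. Chart the silenced values as minimum estimates, alongside silenced-to-control ratios for each layer.

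Support for this approach comes from limited work in mouse somatosensory cortex, so let those ratios establish how much it matters in rats.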